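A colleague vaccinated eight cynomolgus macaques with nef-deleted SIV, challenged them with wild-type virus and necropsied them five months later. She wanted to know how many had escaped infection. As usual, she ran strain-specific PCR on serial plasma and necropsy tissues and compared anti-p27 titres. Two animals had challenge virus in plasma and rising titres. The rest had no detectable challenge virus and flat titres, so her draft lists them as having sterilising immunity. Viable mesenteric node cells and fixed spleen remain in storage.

The draft could count animals that controlled an infection as animals that never had one. Five months is long enough for virus to fall below PCR detection, and titres can stay flat throughout. She should look for traces of Nef, the protein her vaccine lacks.

She should stimulate the node cells for about 14 hours with Nef 15-mers overlapping by 11, at 5 µg/ml, adding costimulation and a secretion inhibitor. Every peptide the vaccine could encode must be excluded. After staining for CD3, CD4, CD8, IFN-γ, TNF-α and IL-2, she should subtract medium-only percentages. The starting cutoff is 0.01%, raised if events are few or negative controls exceed it.

She should also stain spleen for wild-type Nef, scoring blind against uninfected, vaccine-only and challenge-only tissue.

Aviraemic animals with either signal reproducibly present should be reported as probable controlled or cleared infections, separately from the viraemic pair. Wholly negative animals show "no evidence of infection", which does not prove sterilising immunity. These assays have unknown accuracy, so she should check background in unchallenged vaccinees.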